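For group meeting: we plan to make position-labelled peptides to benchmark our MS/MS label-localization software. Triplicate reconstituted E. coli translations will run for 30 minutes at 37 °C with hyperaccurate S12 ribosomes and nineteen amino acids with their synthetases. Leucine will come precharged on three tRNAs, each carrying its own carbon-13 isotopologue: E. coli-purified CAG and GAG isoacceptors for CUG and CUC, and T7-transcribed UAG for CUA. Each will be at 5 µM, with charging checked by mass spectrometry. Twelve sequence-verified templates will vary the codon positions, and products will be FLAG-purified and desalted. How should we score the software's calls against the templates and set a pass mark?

Scoring against the templates assumes that each codon receives only its intended leucine, and we should doubt that. The T7 transcript has an unmodified U at the wobble position, which can pair with the G of CUG and may also read CUC. It also lacks the modifications that support efficient decoding, so it may compete weakly at its own CUA codon, leaving room for the native tRNAs. Hyperaccurate ribosomes and equal concentrations of competitors could suppress much of this, but we can't assume they reject an ordinary wobble pair. The balance may also drift as the precharged pools run down over 30 minutes.

Recharging with the wrong label seems less likely, provided leucyl-tRNA synthetase is absent as planned. Sequence verification deals with template errors, and carbon-13 should not bias FLAG recovery. The charging check, however, tells us what each tRNA carries without telling us where it delivers it.

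We don't know whether cross-reading will be negligible or substantial, and that matters for a pass mark. The software could correctly report a misplaced label and be marked wrong, consistently across triplicates. In peptides with several leucines, reciprocal swaps also leave the intact mass unchanged, so we would be relying on MS/MS localization to validate itself.

Before setting a mark, we'll translate three single-leucine templates, one per codon, with the full tRNA mixture under the same conditions, and measure label proportions by intact mass, correcting for natural isotopes and label purity. Codons giving at least 98% of the intended label can serve as the answer key, while peptides depending on any that fail will be replaced with chemically synthesized, position-labelled versions. On that validated set, we'll require 95% correct position calls, counting abstentions as misses, as a practical threshold that leaves room for the remaining impurity.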